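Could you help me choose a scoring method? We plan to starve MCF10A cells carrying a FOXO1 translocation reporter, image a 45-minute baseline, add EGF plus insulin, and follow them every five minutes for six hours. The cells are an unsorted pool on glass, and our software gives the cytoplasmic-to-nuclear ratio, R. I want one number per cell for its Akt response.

Uneven expression is the usual worry with an unsorted pool, but a ratio taken within each cell largely cancels brightness. I would think more about inferring one enzyme's activity from a protein's location just after switching on several pathways together. A protein moves for whatever acts on it, so its movement can have different causes at different stages of a response.

Here the growth factors activate much besides Akt, and other kinases probably contribute to the first wave of nuclear export. A peak height or initial slope would therefore tend to give Akt too much credit. Subtracting the baseline won't help, because the extra export arrives with the stimulus.

In starved MCF10A cells given EGF plus insulin, this reporter becomes specific for Akt only after about an hour, so build your score from later frames. Include unstimulated wells, and stimulated wells pretreated separately with vehicle, MK2206 or ipatasertib, using the lowest fully effective doses. Expect the inhibited cells to rise briefly and then settle low, while vehicle cells stay high.

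At each time, divide the median change in R under each drug by the median change under vehicle. Open your window once that fraction stays near zero for both drugs, for example from 90 to 360 minutes. Each cell's number is then its median R in that window minus its median over the 45-minute baseline.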